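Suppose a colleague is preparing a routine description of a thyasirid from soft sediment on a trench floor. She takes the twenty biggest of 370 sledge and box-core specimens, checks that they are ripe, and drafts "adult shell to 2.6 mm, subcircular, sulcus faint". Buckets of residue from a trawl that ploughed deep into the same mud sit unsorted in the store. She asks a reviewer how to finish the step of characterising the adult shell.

The buckets should come before the wording. Cores and sledges can miss large trench thyasirids even while catching hundreds of small ones, so her twenty biggest may be part-grown. Ripe animals can go on growing, and a round outline and faint sulcus can be features of small shells only.

She should pick through the residue, inspect lots assigned to related species, and compare the top sizes from each gear. Deep trawling can recover large shells that the other gear misses, although the evidence for that advantage is slim. For anything bigger, she should try DNA or prodissoconch characters to establish identity. She should then measure a series to 0.1 mm, describe small and large shells separately, and give the gear, sieved depth, ripe size and observed maximum.

Larger shells of her species would mean rewriting the diagnosis and rechecking the genus. If she finds none, one haul is too little to establish that the species is minute. She should then submit on schedule with "to 2.6 mm in the material examined", adding that full-grown size and form await confirmation.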